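When you threshold kinase-substrate predictions to tell kinases apart, as in enrichment analysis, a stricter cutoff can make their substrate sets more alike. In GPS 5.0, overlap among human tyrosine kinases rises as the false-positive rate tightens from 15% to 4%, and it links distantly related kinases such as CSF1R, JAK1 and PTK2. Choosing the strictest setting by habit therefore risks crediting one kinase with a signal that several share.

Tightening reduces overlap for human serine/threonine kinases in GPS, and for both kinase classes in NetworKIN and PhosphoPICK. For these, start strict, with a 2% false-positive rate in GPS, a likelihood ratio of 1 in NetworKIN, or p = 0.02 in PhosphoPICK. In NetworKIN, moving from loose to strict roughly halves the share of tyrosine kinases with strong overlap, though it loses many phosphotyrosines. PhosphoPICK loses some too. Even at strict cutoffs, many GPS serine/threonine kinases still overlap strongly, as do close paralogs in NetworKIN. When you shortlist sites for one already chosen kinase, even a GPS tyrosine kinase, a strict cutoff admits fewer false positives but does not make those sites unique to it.

Overlap rises when tightening removes unshared sites proportionally faster than shared ones. The GPS tyrosine models may give their top scores to the same well-studied sites, or they may simply favour similar motifs. Sites listed in more databases generally receive more kinase assignments, but that also holds where tightening reduces overlap, so finding this bias cannot choose your cutoff.

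For human GPS 5.0 tyrosine kinases, expect the rise and run your analysis at both 15% and 4%. The looser cutoff gives more distinct sets but admits more false positives, and it is not established that it identifies the responsible kinase any better. For other predictors, versions or species, measure the direction before choosing.

One way to measure overlap is to take unfiltered scores on known phosphosites and apply the loosest and strictest cutoffs. At each, record site coverage and calculate the Jaccard index for every kinase pair, which is the number of shared sites divided by the number in either set. Flag pairs at about 0.5 or above. If overlap falls or stays low, use the strictest cutoff with acceptable coverage. If it rises or stays high, carry both cutoffs through your analysis.

Choose cutoffs from overlap and coverage separately for each predictor and kinase class, and when a signal rests on sites that several kinases share, keep them all as candidates.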